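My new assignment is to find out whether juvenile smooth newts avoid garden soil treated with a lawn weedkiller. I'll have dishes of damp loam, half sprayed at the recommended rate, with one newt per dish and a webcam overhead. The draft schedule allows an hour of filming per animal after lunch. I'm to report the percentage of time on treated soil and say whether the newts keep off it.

The duration needs deciding first. Juvenile common toads on freshly sprayed sand spend about half their first hour on pesticides they clearly avoid across a day. Whether newts on loam do likewise isn't established, but an empty result after lunch would only let me say that I detected no avoidance in that hour.

So I need about 24 hours of footage, with infrared overnight, after checking untreated dishes for side bias. I'll note positions every 15 minutes and calculate 100 × treated / (treated + clean) for each newt. In toads, such sparse scoring barely changes the group mean, though it can lose a borderline significant result.

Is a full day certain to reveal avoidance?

No. Even toads show none for some formulations, and differences between individuals can hide a real preference. A day does give the animals longer to explore and includes the night.

To check my own case, I can run a day-long pilot with a product I expect newts to avoid, comparing each animal's first hour with its whole record. For the weedkiller report, I'm booking full days.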